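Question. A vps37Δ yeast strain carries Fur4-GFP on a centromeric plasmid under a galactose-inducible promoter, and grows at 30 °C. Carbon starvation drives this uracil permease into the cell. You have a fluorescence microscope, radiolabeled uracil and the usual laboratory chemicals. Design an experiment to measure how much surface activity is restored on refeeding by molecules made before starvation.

Model answer. Following only old molecules requires cutting off the supply of new ones, and that is itself an intervention. A treatment that acts on the whole cell may change where the old molecules go, so that the experiment describes the treatment's effect instead of normal traffic.

The customary choice would be cycloheximide. For unknown reasons, at 0.1 mg/ml it leaves endocytosed Fur4 inside vps37Δ cells, which otherwise return it to the surface within an hour. A student who used it would report no recycling in a strain that recycles efficiently.

Synthesis should therefore be limited through the promoter, with no drug in the culture being measured. Induce with galactose for about 90 minutes, chase with glucose for 20, and record uracil uptake. Remove carbon for about 60 minutes, until surface fluorescence disappears. Restore glucose, then image and assay at 3, 10, 30 and 60 minutes, expressing activity as 100 × uptake / pre-starvation uptake. Half of the starved culture can receive glucose plus cycloheximide as a blocked control. Surface fluorescence and uptake should recover only in the half given glucose alone.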